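When testing whether a compound blocks potassium-induced aldosterone synthase (Cyp11b2) expression in mouse adrenal fragments, use females. Raising K+ from 3 to 5 mM for 90 minutes roughly doubles Cyp11b2 mRNA in perifused female fragments. Male fragments show no detectable induction at 5 mM. Choosing males to avoid estrous variation therefore risks leaving you with no response to inhibit.

Why the fragments differ is unknown. Males may need additional signals that isolated tissue lacks, or may simply need a stronger or longer stimulus. Dietary potassium appears to raise aldosterone similarly in living mice of both sexes, so that response is no guide to this assay. Nor are the sexes interchangeable in vivo: genetically inactivating calcineurin in the zona glomerulosa lowers aldosterone in females but has no clear effect in males.

The following protocol works.

1. Feed eight-week-old C57BL/6 females a potassium-deficient diet (below 0.02% K+) overnight. Whether this diet is necessary isn't established. Six mice per treatment is workable, but size groups from your own variability and the effect you want to detect.
2. Remove the fat and quarter each adrenal. Assign one gland to stimulation, and keep the opposite gland at 3 mM K+ as that animal's control.
3. Perifuse with carbogen-gassed medium at 37°C and 0.15 mL/min. Equilibrate at 3 mM K+ for 30 minutes, add compound or vehicle for 60 minutes, then stimulate at 5 mM for 90 minutes while continuing treatment.
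4. Include a group given the calcineurin inhibitor tacrolimus at 10 nM, which abolishes induction, as a positive control for inhibition.
5. Measure Cyp11b2 by qPCR and calculate each animal's fold change against its control gland as 2^(−ΔΔCt). If you use both sexes, analyze them separately, since unresponsive samples dilute the effect.

It isn't established whether male fragments respond to higher K+ or longer exposure, or whether the sex difference holds in other strains and ages. Don't carry the rule over to humans: aldosterone-producing adenoma fragments from men do respond to 5 mM K+, and normal human adrenal remains an open case.

Whichever mice you plan to use, first run the paired-gland assay without inhibitor, including females alongside any males. A doubling is a shift of about one qPCR cycle. If your chosen mice show induction, proceed. If none do, troubleshoot the preparation before interpreting inhibition. If only females respond, use females, or find a stimulus that works in males before testing your compound in them.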